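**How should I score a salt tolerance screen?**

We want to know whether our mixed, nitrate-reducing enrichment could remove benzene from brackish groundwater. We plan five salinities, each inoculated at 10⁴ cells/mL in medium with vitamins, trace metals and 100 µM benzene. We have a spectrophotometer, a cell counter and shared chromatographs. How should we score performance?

**Best answer**

Your easiest readouts sum over many activities, and a sum flatters whichever one you name it after. Scoring rehydration as drink minus urine, for example, counts water lost in stool as retained.

Growth and nitrite would likewise include organisms that never use benzene, so you could approve a salinity that only those tolerate.

At your dilution, cells can multiply and make roughly 0.5 mM nitrite with benzene intact, apparently by using additives such as vitamins. Degradation comes with slower nitrite accumulation, so don't convert an early rise into removal. Score benzene loss by gas chromatography against uninoculated bottles, with inoculated benzene-free controls at each salinity. Replicate generously and allow over a month, since identical bottles can start weeks apart.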